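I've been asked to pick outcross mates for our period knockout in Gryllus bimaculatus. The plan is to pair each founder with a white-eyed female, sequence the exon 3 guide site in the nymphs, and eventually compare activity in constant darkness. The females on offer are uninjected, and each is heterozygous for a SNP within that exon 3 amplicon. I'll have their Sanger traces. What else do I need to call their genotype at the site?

Let me think about when a normal trace would fool me. It would happen if one chromosome supplied no product. There is a white-eyed colony of this species with a natural period deletion that prevents exons 2 and 3 from amplifying. A heterozygous carrier should give a tidy wild-type read from her remaining copy. Faced with a single sequence and unverified parents, I would want copy number before pairing her.

These females, though, each have two alleles inside the very amplicon I care about. To display both, the PCR has to have copied both chromosomes. They were never injected, so mosaic editing can't be supplying the second sequence. That settles it for this site, and qPCR on them would add nothing to the call. I wouldn't extend that reasoning to mixed peaks from an injected founder, but my job is the females.

So ordinary sequencing is enough. I'll read each trace for the expected guide site, write down the SNP genotype with the animal's number, and set up the pairs.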